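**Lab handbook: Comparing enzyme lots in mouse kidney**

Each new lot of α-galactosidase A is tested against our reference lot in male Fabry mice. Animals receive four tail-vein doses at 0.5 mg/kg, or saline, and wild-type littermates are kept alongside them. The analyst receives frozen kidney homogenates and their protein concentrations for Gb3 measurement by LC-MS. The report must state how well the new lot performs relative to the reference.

1. **Acquire Gb3 with zero, one and two extra ceramide hydroxyls.** Cover C16–C26, saturated and unsaturated, adding 15.9949 Da per hydroxyl. Kidney stores all three classes, but only the first responds appreciably to enzyme.
2. **Lock the species list and classes using pooled saline and treated extracts.** This keeps the outcome from influencing assignments.
3. **Sum each class per animal after normalizing to internal standard and protein.** This corrects for recovery and tissue input.
4. **Judge the lots on the non-hydroxylated sum.** Give the new/reference ratio of geometric means and its confidence interval. This step matters most, because total Gb3 stalls near half the saline level and could let a weak lot pass.
5. **Tabulate 100 × treated/saline for every class and the total.** Hydroxylated material still counts as storage. Check that it stays near 100%, since the supporting evidence is limited.
6. **Repeat at a lower dose if both lots bring the responsive class to wild-type levels.** Lots cannot be ranked at baseline.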